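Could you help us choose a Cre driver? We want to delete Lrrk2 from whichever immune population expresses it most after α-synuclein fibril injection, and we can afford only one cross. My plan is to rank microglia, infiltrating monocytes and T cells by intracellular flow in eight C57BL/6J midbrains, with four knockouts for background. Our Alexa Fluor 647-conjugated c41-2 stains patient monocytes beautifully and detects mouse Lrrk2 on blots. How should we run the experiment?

Mouse macrophages, at least in culture, carry only around 20% as much LRRK2 as human ones. All three of your populations could therefore overlap the knockouts, leaving you to choose a driver from noise. Shopping for clones is unlikely to cure a shortage of antigen.

Change the animals first. Do the ranking in JAX 012466, a BAC transgenic that overexpresses normal mouse Lrrk2 and brings macrophages to roughly human levels. It uses the gene's own promoter, which matters when you are comparing cell types. Keep knockouts in every session and add a few nontransgenic littermates.

Begin with spleen. Stain the surface markers, fix, permeabilize and try a dilution series of your conjugate. Pick the dilution that best distinguishes transgenic from knockout live CD45-positive, CD11b-positive cells. If transgenics shift and littermates do not, endogenous protein is under your detection limit. If neither shifts, troubleshoot before any surgery.

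Next, recruit monocytes with bilateral midbrain injections of 10 µg fibrils, giving controls saline. Take blood and perfused midbrain 72 hours later. Dissociate the tissue for 35 minutes at 37°C with 1 mg/mL collagenase IV and 20 µg/mL DNase I.

Remove Ly6G-positive neutrophils from the CD11b-positive gate, then distinguish CD45-low microglia from CD45-high infiltrates. Analyze Ly6C-negative infiltrates as well as Ly6C-positive ones, because they may top your ranking. Gate T cells separately.

Rank each population by its transgenic median minus its own knockout median from the same tissue and session. I would expect clear signal in both infiltrate subsets and little in microglia or T cells. Each mouse's blood will show whether recruited cells have more than circulating ones.

Report this as overexpression, which could alter the cells, and do not read dim microglia as lacking Lrrk2. The approach has had little independent validation, so check native expression by immunoblotting sorted cells before paying for the cross.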